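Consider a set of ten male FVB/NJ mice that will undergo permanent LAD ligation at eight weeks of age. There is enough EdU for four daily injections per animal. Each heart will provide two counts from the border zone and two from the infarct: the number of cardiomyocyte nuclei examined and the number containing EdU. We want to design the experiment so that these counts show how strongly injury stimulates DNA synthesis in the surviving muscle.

Most people would inject during week one, when the wound is most proliferative. To see why that fails, let r(t) be the fraction of cardiomyocyte nuclei replicating on day t. Each dose labels only briefly, so the labeled fraction p is roughly proportional to the sum of r(t) over the injection days. Later synthesis contributes nothing.

The early proliferation is mainly interstitial, whereas r(t) peaks around days 12–15. There, p is only about 0.005 in the border and 0.02 in the infarct. In week one it is a tenth of that or less, and extra counting cannot remove this shortfall.

Examining N nuclei gives about k = Np positives. Rare counts are approximately Poisson, so relative error is 1/√k. For 20% error, k = 25, which requires roughly 5,500 border or 1,300 infarct nuclei at the peak.

Therefore, give 200 µg intraperitoneally daily on days 12–15, harvest on day 17, and report 100k/N per zone per mouse. The peak's position rests on sparse evidence, and staggered four-day windows across three weeks can verify it.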